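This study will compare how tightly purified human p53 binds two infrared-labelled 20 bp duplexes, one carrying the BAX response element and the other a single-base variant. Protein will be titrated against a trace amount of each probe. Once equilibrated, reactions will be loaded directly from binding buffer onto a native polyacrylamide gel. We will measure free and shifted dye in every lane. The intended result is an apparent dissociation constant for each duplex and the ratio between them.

A standard gel shift analysis suits this design. Different handling is needed when p53 is mildly fixed with glutaraldehyde and run through cold SDS gels. Short duplexes then remain with the tetramer and its multiples, which identifies the assemblies carrying DNA. Those intensities cannot give affinities, because fixation disturbs equilibrium and the retained fraction is unknown. Our reactions encounter neither fixative nor SDS, and our question requires no assignment of oligomer size.

The analysis will proceed as follows.

1. We will use a protein series spanning little binding to saturation, with a probe-only lane on each gel. Probe will be kept well below the expected dissociation constant, so that total protein approximates free protein.
2. We will confirm equilibration by checking that a longer incubation gives the same shifted fraction.
3. Gels will be scanned below detector saturation. We will check that free and bound probe are well resolved and subtract local background.
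4. For each lane, the fraction bound will be calculated as f = shifted signal / (shifted signal + free signal), pooling all shifted species.
5. We will fit f = fmax × P / (K + P), where P is protein concentration, expressed throughout as tetramer, and K is the apparent dissociation constant. If the curves show cooperativity, we will fit a Hill equation and report the half-saturating concentration and Hill coefficient.
6. If the fitted K is close to the probe concentration, we will repeat the titration with less probe.
7. Both duplexes will be tested in independent repeat titrations, using the same protein preparation, buffer and temperature.

We will run the unfixed native assay as designed and report each apparent constant, together with the variant-to-BAX ratio and its confidence interval.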